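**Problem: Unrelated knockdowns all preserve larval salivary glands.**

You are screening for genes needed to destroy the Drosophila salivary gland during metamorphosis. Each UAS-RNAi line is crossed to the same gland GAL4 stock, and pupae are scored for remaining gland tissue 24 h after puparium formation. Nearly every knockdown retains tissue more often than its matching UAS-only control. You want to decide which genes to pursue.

**Possible cause:** Every apparent hit carries the driver, and none of the controls does. GAL4, its insertion or linked variants may impede gland destruction without any RNAi. This is only a suspicion until you test your stock.

**Remedy:**

1. Pause new candidates and cross the driver to the RNAi library's background strain.
2. Run this cross beside repeat knockdown and UAS-only crosses, matching temperature and staging. Include it from the start of every later batch.
3. Score blind, and check developmental landmarks to exclude general delay.
4. Subtract the higher control proportion from each knockdown's proportion of pupae retaining tissue. Calculate confidence intervals with the pupa as the unit.
5. If retention is common with the driver alone, backcross it or choose another. Scoring more pupae will not create room above a high baseline.
6. Confirm remaining hits with an independent driver that causes little retention by itself.

If driver-only pupae clear their glands normally, this explanation is excluded and you can proceed to ordinary RNAi validation.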